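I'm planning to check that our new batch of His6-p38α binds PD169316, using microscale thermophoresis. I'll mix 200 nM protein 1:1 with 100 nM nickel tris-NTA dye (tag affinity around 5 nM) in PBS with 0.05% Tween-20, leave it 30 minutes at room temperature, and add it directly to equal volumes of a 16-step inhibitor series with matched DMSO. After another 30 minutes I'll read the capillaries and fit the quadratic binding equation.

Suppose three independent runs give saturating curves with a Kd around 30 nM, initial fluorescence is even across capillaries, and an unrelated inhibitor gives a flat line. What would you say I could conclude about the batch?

The dye holds the His tag reversibly, so I'd first ask whether it stays on after dilution. You end up with 50 nM protein and 25 nM dye, which at 5 nM affinity leaves roughly 85% of the dye bound, equally in every capillary. That's plenty. The protein concentration is close to your Kd, but the quadratic fit accounts for that ligand depletion. Even fluorescence argues against quenching or protein loss, and the flat control with matched DMSO argues against a solvent or general compound effect.

So I'd conclude that the batch contains folded, binding-competent p38α that binds PD169316 with a Kd of about 30 nM under these conditions.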